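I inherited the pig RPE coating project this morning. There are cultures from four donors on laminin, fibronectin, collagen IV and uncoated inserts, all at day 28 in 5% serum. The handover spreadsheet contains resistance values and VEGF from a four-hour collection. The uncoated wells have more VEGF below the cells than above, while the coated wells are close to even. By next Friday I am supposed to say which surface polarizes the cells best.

I need to measure where bestrophin-1 (BEST1) sits in these cells and base the ranking on that. Sorting the spreadsheet would put uncoated inserts first, but well-polarized RPE on a coating can give even or reversed VEGF readings over four hours. Perhaps the coating traps basal VEGF, although that explanation is untested.

I'll fix the membranes in 4% paraformaldehyde for 30 minutes and save a piece of each for ZO-1 and actin. The rest goes through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. After embedding, I'll cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.

My index will be basolateral summed fluorescence per signal area divided by the same quantity apically. Anything above one is correctly oriented. I'll compare means across the four donors. If the gaps are within donor scatter, I'll call a tie and choose on resistance, morphology and culture success.

My pick should also have continuous junctions, circumferential actin and few mesenchymal cells. VEGF goes into Friday's report only as supporting information.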